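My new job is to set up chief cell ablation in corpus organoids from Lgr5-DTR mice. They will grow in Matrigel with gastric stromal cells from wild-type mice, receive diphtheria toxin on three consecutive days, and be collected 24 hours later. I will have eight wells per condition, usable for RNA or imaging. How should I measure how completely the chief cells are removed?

Most people would ask whether the toxin kills the stroma too, but wild-type mouse cells lack a sensitive receptor.

What bothers me is defining the target by one gene while changing its surroundings. Other cells may fall under the same label and be added to the total. Lake surveys probably suffer from this when gene reads assigned to photosynthetic algae include relatives that have no chloroplasts.

My hidden contributors would be surviving epithelial cells, prompted by the stroma to express Lgr5. I would underestimate killing and raise the dose needlessly.

In the animal, this schedule can leave corpus Lgr5 mRNA unchanged with hardly any chief cells left, probably because stromal R-spondin 3 induces it in survivors. That isn't seen consistently between labs, and for cultures I can only suspect it.

I'll therefore count cells stained for gastric intrinsic factor (GIF), first making sure that vehicle organoids contain them, and confirm cell loss in sections. Sibling wells will provide Lgr5 qPCR after each dose. If compensation occurs here, GIF counts should fall further than the RNA. Either way, I'll report depletion of GIF-positive cells relative to vehicle, scoring separately those that also bind GSII lectin, since in organoids most can be double-positive and are probably regenerative rather than mature chief cells.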